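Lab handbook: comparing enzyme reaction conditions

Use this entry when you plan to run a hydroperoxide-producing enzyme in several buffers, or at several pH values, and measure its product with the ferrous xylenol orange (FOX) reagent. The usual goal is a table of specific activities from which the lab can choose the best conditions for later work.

Each reading arises when hydroperoxide oxidizes ferrous iron, which then forms a colored complex with the dye. The sample's buffer and pH affect how much color results, however generous the acid seems. At 440 mM perchloric acid, moving cumene hydroperoxide from pH 8 to pH 10 in 100 mM Tris–HCl roughly doubles its signal. A common curve counts such differences as activity.

1. Make fresh triplicates of one hydroperoxide concentration in every buffer at every pH, since pH alone cannot predict the response. Prefer your enzyme's product, because other hydroperoxides need their own check.
2. Keep signals linear and well above background, so that differences are visible.
3. Use one reagent batch and subtract each buffer's blank, so that you compare response alone.
4. Keep one curve for buffers matching the calibration buffer within acceptable error, because their response is the same.
5. For the rest, try individual curves as the first remedy. Use the reactions' buffer batch, strength and pH so that standards experience the same effect. Fit the linear region and convert each sample with its own curve.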